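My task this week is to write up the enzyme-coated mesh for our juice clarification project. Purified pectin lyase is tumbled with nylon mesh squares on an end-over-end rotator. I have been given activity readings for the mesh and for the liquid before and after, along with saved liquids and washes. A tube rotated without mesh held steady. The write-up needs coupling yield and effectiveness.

These readings can fall in two ways: enzyme attaches, or tumbling with mesh inactivates it while it stays dissolved. The mesh-free tube sees neither. If the two losses are similar, activity alone would give me twice the yield and half the effectiveness.

I'll therefore assay protein in the starting liquid and in the final liquid plus washes, blanked against buffer tumbled with mesh. Barring precipitate, the missing milligrams are attached. Dividing them by starting milligrams gives yield. Multiplying them by starting U/mg gives expected activity, and measured mesh activity divided by that gives effectiveness.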